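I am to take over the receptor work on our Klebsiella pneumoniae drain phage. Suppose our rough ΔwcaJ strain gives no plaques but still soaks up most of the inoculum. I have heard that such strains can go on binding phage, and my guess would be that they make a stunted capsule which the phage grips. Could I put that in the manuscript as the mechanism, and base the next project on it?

No, I can offer it only as a possibility. In K. pneumoniae K7, ΔwcaJ keeps alcian-blue-staining material above 250 kDa and takes up most of phage GH-K3 in an hour. ΔGT-2 looks just as rough and takes up under a tenth. The big polymer may be incomplete capsule, but its identity and its part in binding are both unproven. Alcian blue stains other things too, and the phage might be reaching newly exposed OmpC or LPS. Since other labs' findings are mixed, I cannot even assume that our strain has the polymer.

Here is what I need to do.

1. I will get at least one different capsule mutant. This matters most, because lookalikes can differ about tenfold in binding.
2. I will incubate each at 2 × 10⁹ CFU/ml with 2 × 10⁷ PFU/ml at 37°C, beside a tube without cells. The wild type gets sampled before its first burst.
3. I will titre unbound phage at 10 and 60 minutes and calculate the percentage lost relative to the cell-free tube. A slow binder can show roughly twice as much uptake at the later reading.
4. For each binder and the parent, I will extract 10⁹ CFU with hot water-phenol and remove protein, nucleic acid and LPS.
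5. I will run the extracts together on 12% SDS-PAGE, stain with alcian blue, and silver-stain LPS separately. I need to compare sizes, since the total amount can be unchanged in a rough strain.

If the mutants sit at background for the hour, I will argue for capsule dependence. If chemically capsule-free cells bind, I will look for another receptor. If a binder has a large band, my first follow-up will be to treat the cells with a capsule-specific depolymerase and see whether they lose both band and binding.

I will keep the stunted capsule as a suggestion in the discussion, and request the second mutant before planning any project around it.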